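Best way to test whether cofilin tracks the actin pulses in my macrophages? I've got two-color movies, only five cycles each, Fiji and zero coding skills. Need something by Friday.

Measure both channels in small regions and cross-correlate the traces in a spreadsheet. It needs no code, and five cycles per movie is workable if the result repeats across cells. Aim for ten or more.

In Fiji, draw a region 1 to 2 µm wide on a pulsing site, choosing it from the actin channel alone. Press T to add it to the ROI Manager, then add two more sites and a background region outside the cell. Split the channels, tick Mean gray value under Set Measurements, and run Multi Measure from the manager's More menu on each channel.

Paste the results into Excel and subtract background. Divide each trace by a fitted trend line if it fades, since shared bleaching creates false correlation, or otherwise by its mean. Plot the two together. With 100 frames of actin in column B and cofilin in C, =CORREL(B11:B90,C11:C90) gives the correlation at zero delay. Changing the second range to C12:C91 tests cofilin following by one frame. Repeat for half a cycle in each direction. The best shift times your frame interval is the delay.

Average the curves within each cell, and treat cells as your replicates. For a chance comparison, repeat the analysis with actin from one cell and cofilin from another. Real pairs should have higher peaks at a consistent delay. If the pulses are too irregular, align short windows on each actin peak and average the cofilin traces instead.

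The main trap is that ruffling or thickening brightens both channels together. A consistent delay argues against that, but the best check is the same analysis with soluble fluorescent protein replacing cofilin, plus an actin-only sample for bleed-through. If those must wait, say that cofilin covaries with actin and hold off on claiming recruitment.

For Friday, show one pair of traces, the average correlation curve beside the mismatched control, and a dot plot of delays per cell.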